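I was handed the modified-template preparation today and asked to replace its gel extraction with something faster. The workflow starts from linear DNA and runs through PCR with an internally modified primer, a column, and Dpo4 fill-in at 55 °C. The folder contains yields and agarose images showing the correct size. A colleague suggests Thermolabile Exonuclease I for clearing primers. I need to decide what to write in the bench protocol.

A finished fill-in still contains working Dpo4 and dNTPs, and cooling it to 37 °C does not switch them off. It does let stray primers stick to one another. If I just add exonuclease, some could become double-stranded dimers and survive, while the fading primer band would look like success.

Nothing in this folder rules out primers. My default will therefore be a column right after fill-in, since briefly heating a thermostable polymerase gets me nowhere. I will waive it only when a SYBR Gold denaturing gel finds no primer after PCR.

Then I will adjust to 1X ThermoPol, add 0.5 µl enzyme per 100 µl, and allow 4 minutes at 37 °C. After holding on ice, I will heat for 1 minute in a block already at 80 °C. The last column gets two washes and elution in 10 mM Tris-HCl, pH 8.0.

I have only qualitative grounds for this, so I will run native and denaturing gels on both sides of the digestion, watching for bands between primer and template.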